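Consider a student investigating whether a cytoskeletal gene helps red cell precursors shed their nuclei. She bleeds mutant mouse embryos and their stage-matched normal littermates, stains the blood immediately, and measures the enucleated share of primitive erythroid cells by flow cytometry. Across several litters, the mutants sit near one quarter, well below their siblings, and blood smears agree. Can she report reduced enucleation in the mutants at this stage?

Such percentages reflect both the cells and the surroundings in which they matured. When human erythroblasts mature in IMDM, even with added plasma, day 8 enucleation can be about half that in human plasma-like medium. There, you would compare bases before blaming the cells.

But notice that she stained freshly drawn blood. These cells matured inside embryos, so no culture medium could have held them back. She should compare the genotypes as usual, treating embryos as replicates and accounting for litter, and report the lower enucleated fraction at that stage.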